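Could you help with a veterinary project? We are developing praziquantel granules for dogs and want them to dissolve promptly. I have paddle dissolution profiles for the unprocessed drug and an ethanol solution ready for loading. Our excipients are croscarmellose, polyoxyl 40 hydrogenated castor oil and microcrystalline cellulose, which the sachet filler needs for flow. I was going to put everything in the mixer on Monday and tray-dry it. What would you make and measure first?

Make three small batches on Monday, because drying the drug with cellulose can help or hinder release compared with dry mixing.

For the lead batch, dissolve one part praziquantel with 0.5 parts surfactant in as little ethanol as possible. Work it into 2.5 parts croscarmellose, give it a day at 40 °C and collect the 0.3–0.85 mm granules. Only then add cellulose, using enough to bring Carr's index to about 20% or less.

For the second, use identical amounts and the same sieve cut, but include the cellulose in the wet mass. For the third, prepare a dry blend.

Choose among them by the amount dissolved at ten minutes. Good solubility and weak crystal peaks cannot make that choice, since slow granules can have both. Settle the process before adjusting surfactant: with ezetimibe, holding back the cellulose can give around double the early release where more surfactant achieves little.

I am borrowing this recipe from that one drug, and experience across labs is inconsistent. If your original process wins the comparison, keep it.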